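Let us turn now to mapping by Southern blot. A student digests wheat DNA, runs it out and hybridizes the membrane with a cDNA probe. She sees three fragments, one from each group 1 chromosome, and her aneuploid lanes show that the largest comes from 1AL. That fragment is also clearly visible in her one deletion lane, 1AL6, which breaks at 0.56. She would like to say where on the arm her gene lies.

Notice that her only deletion is 1AL6. That line retains some markers from beyond 0.61, and a probe, like PCR, detects sequence anywhere in the genome, whatever the chromosome looks like. Her gene could still be distal.

She should probe 1AL3 and 1AL1. If both lack the fragment, it lies beyond 0.61. If only 1AL1 lacks it, it lies between 0.17 and 0.61. If both keep it, it lies inside 0.17. Evidence about 1AL6 is limited, so she should also run several distal probes and verify that shorter arms lose everything longer arms lose.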